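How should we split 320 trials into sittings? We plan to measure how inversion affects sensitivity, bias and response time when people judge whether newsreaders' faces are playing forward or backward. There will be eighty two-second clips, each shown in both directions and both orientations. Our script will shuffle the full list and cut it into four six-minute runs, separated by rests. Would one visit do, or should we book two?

Fatigue is the usual reason for booking two, but six-minute runs with rests are a modest load.

What goes into each run matters more. You have a highly visible manipulation whose levels, ordinary and peculiar, line up with your two response options. Whenever such a thing jumps about between trials, observers may let it cast part of the vote, and the jumps may slow them.

After your shuffle, every run will contain upright newsreaders, who look ordinary and so suggest "forward", among inverted ones, who look peculiar. Expect a criterion roughly 0.3 standard deviations more favorable to "forward" for upright faces, and somewhat slower inverted responses. You'd be tempted to put both down to face perception, and spreading the same list over two days wouldn't expose the mistake.

Both differences can arise from interleaving itself, probably because orientation contaminates the answer and switching takes effort. With blocking they are no longer apparent, while the upright d′ advantage stays. The evidence is modest, so small residual effects are possible.

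Book one visit, and make every run a single orientation. Give half your observers two upright runs followed by two inverted runs, and the others the reverse, so that the picture turns over only during a rest. Put forty forward and forty backward trials in each run, in random order, and keep the clips matched across orientations. Recruit an even number of people, and include block order in the analysis to see whether the inversion effect depends on it.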